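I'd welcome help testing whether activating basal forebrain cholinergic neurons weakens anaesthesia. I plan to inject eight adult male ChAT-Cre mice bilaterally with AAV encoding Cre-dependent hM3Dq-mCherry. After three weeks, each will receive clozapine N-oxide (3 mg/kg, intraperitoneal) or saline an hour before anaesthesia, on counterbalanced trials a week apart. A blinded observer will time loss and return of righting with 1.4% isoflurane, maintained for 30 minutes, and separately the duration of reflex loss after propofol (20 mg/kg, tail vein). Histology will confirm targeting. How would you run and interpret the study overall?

If I imagine this study reaching a wrong answer despite good histology and tidy saline trials, I first suspect the ligand. Clozapine N-oxide is partly converted to clozapine, and saline cannot separate its ordinary pharmacology from hM3Dq activation. To create a false positive, though, it would have to make mice resist anaesthesia. At 3 mg/kg I expect modest clozapine exposure and little effect on righting, and any sedation should tend to hasten induction and delay recovery. That could mask a weak arousal effect, but is unlikely to manufacture a consistent one across two anaesthetics.

I also wonder about temperature, because cooling prolongs anaesthesia and activated mice might move more and start warmer. A difference of a couple of degrees could matter, but warming to about 37 °C and checking temperature should leave little room for that explanation. The timing seems sound, since receptor activation should last through testing and a week is ample washout.

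I would run the crossover as planned, keeping chamber filling, gas flow, time of day and propofol injection speed consistent, and testing the two anaesthetics on separate occasions. Propofol at this dose should abolish righting for only a few minutes, so I would define failed tail injections in advance. I would also include ChAT-Cre mice given an mCherry-only virus on the same schedule. I expect little ligand effect in them, and comparing the within-mouse differences between groups would establish receptor dependence.

My expectation is slower loss and faster return of righting with isoflurane, and shorter reflex loss with propofol. I would read that pattern as evidence that activating these neurons weakens anaesthetic hypnosis, as measured by righting, in male mice. It would not show that they are required for normal emergence, and a null result would need confirmation of activation, such as c-Fos staining, before I trusted it.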